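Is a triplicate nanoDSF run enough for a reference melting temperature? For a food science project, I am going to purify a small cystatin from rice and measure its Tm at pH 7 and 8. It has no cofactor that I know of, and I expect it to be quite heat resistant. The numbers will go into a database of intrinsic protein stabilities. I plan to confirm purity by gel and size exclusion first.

Add a Chelex-treated sample next to your ordinary one. Triplicates tell you how repeatable the preparation's Tm is, but all three share whatever came through purification, and a pure monomer can still carry metal on its surface histidines and carboxylates.

The cell-wall-binding domain of a fungal GH24 muramidase, which has no known metal requirement either, loses some of its unusually high Tm after Chelex treatment. Removal of stabilizing metal is the probable explanation. That does not establish the same for your cystatin, but it is reason to check before depositing a number.

Start by setting half your stock aside. Wash the resin, which comes alkaline, and exchange it into assay buffer until the pH holds. Then treat the remaining protein and its buffer separately. I would begin with roughly 50 mg of resin per mL, mixed gently for an hour. Should you later add a ligand, split and treat that too, and calculate its shift between treated samples.

Take off the resin, switch to metal-free plastic, and remeasure pH and protein concentration. Melt both versions side by side, three times each, with concentration and ramp rate matched. Do this at pH 7 and again at pH 8.

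Now work out untreated Tm minus treated Tm. No difference beyond the scatter means your direct measurement is fine. For a real drop, add about 1 mM pH-matched EDTA to untreated protein and about one equivalent of zinc to treated protein, then melt both. You are looking for EDTA to mimic the resin and zinc to undo its effect. Anything else means you need to explore other metals, a pH change or protein damage before believing the treated figure.

Once both controls point to metal removal, deposit the treated Tm with a description of the treatment, and include the untreated one only as an "as purified" value.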